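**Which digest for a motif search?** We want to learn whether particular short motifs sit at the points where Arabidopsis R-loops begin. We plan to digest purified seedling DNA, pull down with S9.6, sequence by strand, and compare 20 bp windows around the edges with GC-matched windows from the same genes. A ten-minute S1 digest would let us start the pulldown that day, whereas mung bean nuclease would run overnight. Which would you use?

**Best answer:** The standard objection to a motif search is biased base composition, and your matched windows already address it.

What catches my eye is that an enzyme will create the very positions you align on. If a trimming reagent fails to stop at the border of its target, the ends tell you about the reagent. Collecting more of them won't help, because a systematic error doesn't average out.

In your experiment, that border is the junction between RNA–DNA hybrid and ordinary duplex. A short digest sounds gentler, but S1 misplaces this junction even within ten minutes. At matched unit doses it also gives less faithful strand-specific maps. It may be chewing into the hybrid, though that is only a proposed explanation, and no general size for the shift is known. With windows as narrow as yours, you could miss a real motif, or report one that merely marks where S1 stopped.

Spend the night on mung bean nuclease. It digests the displaced strand and cleaves the junction, yet hybrids largely survive the long incubation. Use 5 U per 100 µl at 37 °C, titrating around that if your enzyme isn't TaKaRa's. Follow with phenol-chloroform, sonication to roughly 250 bp and the pulldown, and centre your windows on read-start pileups. Before searching for motifs, digest 10 ng of a synthetic half R-loop with 20 U of the same enzyme for ten minutes at 37 °C, then precipitate and sequence it. Reads should begin at the junction you built.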